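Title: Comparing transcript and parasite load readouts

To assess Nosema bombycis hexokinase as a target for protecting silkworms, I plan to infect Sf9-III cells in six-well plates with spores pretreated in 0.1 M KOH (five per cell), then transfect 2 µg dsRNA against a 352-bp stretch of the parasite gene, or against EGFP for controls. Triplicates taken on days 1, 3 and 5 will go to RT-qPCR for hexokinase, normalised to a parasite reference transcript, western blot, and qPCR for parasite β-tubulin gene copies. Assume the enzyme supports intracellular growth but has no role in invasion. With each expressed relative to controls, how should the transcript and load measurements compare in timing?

Knockdown by transfected dsRNA was developed for a cell's own transcripts, and it relies on the RNA reaching a cytoplasm that contains silencing machinery. Your target sits inside a second organism, so both conditions deserve a look. Some microsporidia have lost RNAi, but N. bombycis retains Dicer and Argonaute, and its proliferating stages lie directly in host cytoplasm without a spore wall. Mature spores will be inaccessible, but the growing stages are the ones you need to reach. I would expect delivery to make the knockdown partial without changing the order of events.

Load by qPCR likewise assumes that the genomes counted belong to the growing population. At five spores per cell, leftover inoculum may supply much of the day 1 signal, and spores need mechanical disruption to release their DNA reliably. That background is equal in both groups and shrinks in importance as the parasites multiply. It would hide the later effect only if growth were poor, which your EGFP time course will show.

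The timing then follows from the biology. Both groups start with the same invasion, and normalising to a parasite transcript makes your hexokinase measurement approximately expression per parasite, so it can fall while numbers are still equal. Load can diverge only after existing enzyme has decayed or been diluted and the parasites have fallen behind over subsequent divisions.

You should therefore see the transcript fall first and the load follow. Expect relative hexokinase mRNA to be falling by day 1 or clearly down by day 3, with protein trailing it. Relative β-tubulin copies should be near 100% on day 1, begin to separate around day 3, and show the largest deficit on day 5, although absolute load may rise in both groups. The transcript may partly recover by day 5 as the dsRNA wanes, while the accumulated deficit in load persists.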